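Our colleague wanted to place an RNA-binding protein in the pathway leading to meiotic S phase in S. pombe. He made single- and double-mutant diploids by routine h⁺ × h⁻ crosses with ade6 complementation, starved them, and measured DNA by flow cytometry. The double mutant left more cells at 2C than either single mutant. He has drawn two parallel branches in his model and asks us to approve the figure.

The branches depend on those extra 2C cells being blocked by the mutations. Such diploid cultures also contain cells expressing only one mating type, which should never begin meiosis, and mating cells that enlarge the higher peaks. Unequal mixtures could create the apparent interaction.

Before drawing the model, he should reconstruct every genotype using mat1-P and mat1-M parents that both carry the switching-defective H1Δ17 allele. He should link a different resistance gene to each mat1, select on both antibiotics, and repeat the starvation. Only a difference that persists should inform the figure.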